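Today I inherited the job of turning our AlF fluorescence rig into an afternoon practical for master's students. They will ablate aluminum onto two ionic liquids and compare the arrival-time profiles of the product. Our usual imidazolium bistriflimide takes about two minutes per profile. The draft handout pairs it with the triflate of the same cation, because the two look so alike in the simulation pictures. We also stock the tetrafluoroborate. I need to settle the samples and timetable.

What I need is how much AlF each anion actually gives, and the pictures only tell me where the fluorine sits. Similar CF₃ groups at the surface do not guarantee similar chemistry with aluminum. I should count on triflate delivering just 7–10% of our usual signal.

Taking r = 0.07, my two minutes become 2/r, about half an hour, if photon counting noise from the signal dominates. If background dominates, they become 2/r², nearly seven hours. Adding a few spare minutes to the handout would cover neither.

Tetrafluoroborate looks unpromising in the pictures, but should deliver 90–130% of the reference. I will make it the second sample and keep triflate for an optional long run at high fluence.

Those percentages have a thin basis and may shift on our rig. Before printing anything, I will alternate each candidate with bistriflimide at a fixed fluence, integrate over probe delay short of the wall-scattered return, and build the timetable from those ratios. I will also warn the students that a dim signal need not mean a fluorine-poor surface.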